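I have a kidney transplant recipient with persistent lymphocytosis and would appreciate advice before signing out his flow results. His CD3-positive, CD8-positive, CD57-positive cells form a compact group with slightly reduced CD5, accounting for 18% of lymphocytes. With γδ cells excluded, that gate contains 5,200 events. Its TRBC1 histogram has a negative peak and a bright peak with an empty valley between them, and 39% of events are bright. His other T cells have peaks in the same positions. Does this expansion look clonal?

It looks polytypic, and you can sign it out from the data you have.

The pattern that would make me hesitate is a subset with intermediate TRBC1 intensity. That is often an artefact of single-isoform staining, cannot fairly be counted as positive or negative, and stays indeterminate until TRBC2 staining or another assay settles it. Your valley is empty, so the cells can be classified in the standard way.

First, retain your CD8/CD57 gate, which is independent of TRBC1 and contains ample events. Next, place the boundary in the valley, using his other T cells as the internal control. Finally, compare the positive fraction with your validated limits, conventionally below 15% or above 85% for restriction. At 39%, he is well inside the polytypic range.

I suggest this wording: "An expanded CD8-positive, CD57-positive αβ T-cell subset represents 18% of lymphocytes and has a polytypic TRBC1 pattern, favouring a reactive expansion."

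Mildly reduced CD5 is compatible with reactive cells of this kind. These plots give no reason to order further clonality tests, and follow-up can be guided clinically.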